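A hasty observer would call stem-cell-derived lung cells a poor imitation after growing them exactly like primary cells. Yet the fibroblasts that sustain the primary cells erode the derived cells' identity. Grown without them, the derived cells resemble the originals more closely.

Poppy seedlings can likewise seem deaf to an immune signal in the sweetened medium used for Arabidopsis, possibly because sugar offsets the growth cost of defence. Without sucrose, they respond. Each apparent defect is partly the product of conditions chosen for something else.

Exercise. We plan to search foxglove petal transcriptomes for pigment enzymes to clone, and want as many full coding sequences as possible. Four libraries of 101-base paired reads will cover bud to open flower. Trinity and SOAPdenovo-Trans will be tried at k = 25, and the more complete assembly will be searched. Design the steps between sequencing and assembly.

Solution. Two different tools will draw on the same starting material, and preparing it to suit one may hide the other's ability. Here the conventional light trim is the equivalent of the fibroblasts or the sugar. It usually adds a little to Trinity's completeness, but can halve SOAPdenovo-Trans's recovery of conserved BUSCO genes, probably through residual errors or adapters. We might abandon that program, along with pigment genes it could have recovered. Unlike the culture examples, the remedy requires extra processing, and a second setting, k, also matters.

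Prepare reads according to the assembler that will receive them. Begin with Rcorrector for both, and trim lightly for Trinity. For SOAPdenovo-Trans, apply Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, holding to these settings even if nearly a quarter of the reads go. Assemble that set at k = 21 and with multiple k-mers as well, since either can make it as complete as Trinity or more so. Compare BUSCO recovery and complete open reading frames before selecting the assembly to search.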